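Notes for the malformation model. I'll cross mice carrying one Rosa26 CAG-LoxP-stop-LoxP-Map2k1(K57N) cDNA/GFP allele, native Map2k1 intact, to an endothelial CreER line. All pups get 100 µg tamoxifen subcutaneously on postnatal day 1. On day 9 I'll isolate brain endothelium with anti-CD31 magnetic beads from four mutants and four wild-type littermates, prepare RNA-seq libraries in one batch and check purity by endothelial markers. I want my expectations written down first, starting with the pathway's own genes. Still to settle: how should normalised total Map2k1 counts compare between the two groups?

Both groups have two native Map2k1 copies. In mutants, recombination switches on an additional cDNA whose reads will count towards the same gene. Could that contribution be negligible? Only if recombination or expression were poor, but CAG is a strong promoter, eight days is ample, and the beads enrich for the targeted cells. Unrecombined cells will only dilute the increase. The model therefore combines overexpression with K57N, and attributing downstream changes to the mutation alone would need a matching wild-type cDNA control. I'll separate native and transgene reads at codon 57. Total Map2k1 counts should be clearly higher in mutants, at a rough guess severalfold, because of the transgene itself.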